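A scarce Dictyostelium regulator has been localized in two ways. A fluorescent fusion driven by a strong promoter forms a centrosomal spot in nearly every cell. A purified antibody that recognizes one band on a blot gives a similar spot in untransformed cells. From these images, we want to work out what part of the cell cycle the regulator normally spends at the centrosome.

Let N(t) be the native centrosomal amount. Ignoring scale factors, the fusion reports N(t) + E(t), where E is extra binding caused by overexpression. The antibody reports N(t) + X, where X is any cross-reaction with a permanent component. One band cannot establish that X is zero, because similarly sized proteins migrate together. X remains hypothetical until tested by staining null or depleted cells.

Both sums can stay positive while N is zero, so their agreement cannot establish permanence.

To remove E, keep native expression. To remove X, use a genetically encoded label. Together these requirements lead to inserting mNeonGreen at the endogenous locus. A stronger promoter would restore E, so remedy dimness with a tandem tag.

Because N may be brief, film the line with red tubulin every 15 seconds, setting zero at interphase microtubule breakdown. With anaphase at A and cytokinesis at C, express early events as t/A and late ones as (t−A)/(C−A).

Tagging introduces its own uncertainty, so verify normal growth, development and mitotic duration, and call missing signal "not detectable."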